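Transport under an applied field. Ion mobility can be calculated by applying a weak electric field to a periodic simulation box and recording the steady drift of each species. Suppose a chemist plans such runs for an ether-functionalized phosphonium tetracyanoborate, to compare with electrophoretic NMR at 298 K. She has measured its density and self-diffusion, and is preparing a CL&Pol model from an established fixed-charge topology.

Drift in a weak field is governed by the same intermolecular forces as equilibrium diffusion. A driven simulation therefore inherits any defect in those forces. With CHELPG charges, tetracyanoborate can gather into clusters once Drude particles are present, and diffusion falls to roughly a quarter to a seventh of its proper value. The parent model may give no warning, and a stronger field merely risks nonlinear response.

The chemist should obtain atomic dipole moment corrected Hirshfeld (ADCH) charges by analyzing the optimized anion in Multiwfn. This partitions the electron density without fitting an exterior potential. She equalizes equivalent atoms, requires q_B + 4q_C + 4q_N = −1, and afterward divides each charge between core and Drude. She scales only cation–anion Lennard-Jones well depths, since extending the scaling to like ions produces an expanded, excessively mobile liquid.

Experience with this choice is confined to a small range of phosphonium salts. She should therefore check density, diffusion and anion–anion contacts at zero field first. Mobility then follows from μ = v/E, wherever drift velocity v is proportional to field E.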